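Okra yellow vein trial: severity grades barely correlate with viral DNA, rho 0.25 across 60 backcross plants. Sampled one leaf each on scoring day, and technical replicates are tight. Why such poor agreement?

Most likely, one leaf on one day is a poor measure of the plant's virus load. Begomovirus DNA varies widely with leaf age and time since infection, while the grade reflects weeks of accumulated damage. Tight technical replicates only show that the qPCR is repeatable.

Okra extracts are the next suspect, because mucilage and phenolics inhibit PCR reproducibly. Run a dozen at neat and 1:10, expecting a shift of about 3.3 cycles. If it's smaller, dilute or re-extract with high-salt CTAB and PVP, and normalise to an okra gene either way.

The mismatch could also be real. Tolerance may be segregating, and symptoms depend on the betasatellite and any co-infecting begomoviruses, which your primers may miss. Test the existing DNA for betasatellite, and try degenerate begomovirus primers on severe plants with low readings.

First, plot log viral DNA against grade, since a narrow range of grades weakens any correlation. Then take three leaves separately from ten plants spanning the range. If leaves within a plant differ as much as plants do, sampling is your problem. Next time, pool discs from three young leaves at fixed positions on two dates, and score weekly.

If your grade combines vein yellowing, curling and stunting, score each separately too. A symptom that persists in partly resistant plants can dominate the grade and hide another that follows virus load. That may not hold in okra, so plot each against viral DNA.

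If mild plants still carry plenty of virus, treat severity and titre as separate traits, and select for both if you want resistance rather than tolerance.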